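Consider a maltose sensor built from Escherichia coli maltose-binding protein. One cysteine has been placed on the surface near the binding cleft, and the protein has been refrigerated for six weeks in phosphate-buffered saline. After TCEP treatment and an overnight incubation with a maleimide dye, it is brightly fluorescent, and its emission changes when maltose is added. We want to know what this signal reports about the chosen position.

The telling detail is six weeks without reductant, during which surface thiols can pair into disulfides. Let f be the fraction free after treatment. If each free thiol reacts, then

dyes per protein ≈ f + a,

where a counts dyes on lysines and the amino terminus. Amines react slowly, so a grows with time and dye concentration. Absorbance and intact mass give only the sum. Even with f near zero, overnight labeling can yield a bright protein that responds to ligand.

Three requirements follow. First, bring f near one. Some dimers resist TCEP, although how commonly is unknown. Try 10 mM DTT for 30 minutes at room temperature, adjusting until nonreducing SDS-PAGE shows essentially only monomer beside an untreated sample. Desalt thoroughly, since DTT consumes dye, and label immediately.

Second, keep a small by using fivefold dye for two hours at room temperature near pH 7.4. Cysteine-free protein estimates a and should remain nearly unlabeled.

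Third, distinguish the terms by tryptic digestion and tandem mass spectrometry. The signal belongs to the chosen position only if dye is confined to that cysteine.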